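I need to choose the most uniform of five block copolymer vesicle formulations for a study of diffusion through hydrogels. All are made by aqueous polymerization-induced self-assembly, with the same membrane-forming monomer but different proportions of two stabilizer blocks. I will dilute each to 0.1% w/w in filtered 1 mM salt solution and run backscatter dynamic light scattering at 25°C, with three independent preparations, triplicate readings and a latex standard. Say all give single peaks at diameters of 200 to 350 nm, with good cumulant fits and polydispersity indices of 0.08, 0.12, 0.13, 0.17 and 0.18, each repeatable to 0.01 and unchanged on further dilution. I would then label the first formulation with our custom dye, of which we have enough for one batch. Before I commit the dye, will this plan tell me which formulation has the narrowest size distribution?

Your replicates make the gap between 0.08 and 0.12 hard to blame on noise. Stability on dilution argues against multiple scattering and particle interactions, while good fits and single peaks make dust or gross aggregation unlikely. The latex confirms that the instrument works. What remains is whether the index ranks the true widths of these particular samples.

Light scattering weights each particle by its brightness at the detector. Changing the stabilizer proportions can change morphology in this kind of synthesis, leaving small spheres or short worms among the vesicles. A 40 nm sphere scatters far less than a vesicle, so such particles could be numerous without producing a second peak. They would still take up dye, and could move through a hydrogel that holds the vesicles back.

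Even pure vesicles pose a problem at these sizes. Light from different parts of a hollow shell interferes, and with a typical red laser in backscatter, a thin shell has a deep scattering minimum near 240 nm in diameter and another near 480 nm. Membrane thickness and wavelength shift those positions, but your distributions probably overlap them. A broad population lying between the minima can have both tails dimmed and look narrow, while a tighter one straddling a minimum has its center dimmed and looks broad.

Taken literally, indices of 0.08 and 0.12 correspond to relative widths of about 28 and 35 percent. With mean sizes differing among formulations, the optical distortion could reverse a gap that small, and it would do so identically in every replicate. A narrow standard of solid latex would give no warning. You could therefore spend the dye on a broader sample and attribute its spread of mobilities to the gel.

The first formulation may still be the best, but this plan cannot establish that. Hold the dye and examine all five by cryogenic electron microscopy, measuring several hundred particles each, including any spheres and worms. Sample across ice thicknesses, since thin ice excludes large vesicles, and label whichever formulation proves narrowest.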